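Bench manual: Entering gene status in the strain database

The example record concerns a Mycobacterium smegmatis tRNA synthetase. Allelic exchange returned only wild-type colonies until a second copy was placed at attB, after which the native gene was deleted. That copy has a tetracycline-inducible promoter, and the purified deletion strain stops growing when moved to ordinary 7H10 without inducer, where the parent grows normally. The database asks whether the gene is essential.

1. Check whether the evidence rests solely on mutant recovery. If it does, try exchanging the integrated copy for an empty vector, because viable mutants can be missed during allelic exchange.
2. Note that this established strain stops growing when expression is withdrawn. Neither sucrose nor competition with wild-type siblings can explain that, so no exchange is needed.
3. Enter the gene as essential in the usual way, giving the medium and temperature because the conclusion applies to those conditions. Attach the colony counts and inducer results so that others can see its basis.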